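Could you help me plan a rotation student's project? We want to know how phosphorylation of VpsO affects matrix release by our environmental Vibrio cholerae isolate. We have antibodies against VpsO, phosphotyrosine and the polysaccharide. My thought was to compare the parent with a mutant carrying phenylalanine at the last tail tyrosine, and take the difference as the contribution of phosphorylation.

Have the student start with enzyme mutants that preserve the tyrosines. Your proposed change lowers output about threefold in at least one strain, yet killing the kinase's activity raises it. Your subtraction would therefore suggest stimulation in a system where phosphorylation inhibits overall.

First, make a Walker A lysine-to-alanine VpsO, a deletion of the partner phosphatase, and the double mutant. Avoid substituting a kinase deletion, which removes a protein needed for production.

Next, grow these beside the parent and probe spotted dilutions with your polysaccharide antibody. Colony appearance can miss increased production.

Then use your other antibodies to measure VpsO, whose level varies among these mutants, and to verify that the double mutant loses the phosphorylation seen in the phosphatase deletion.

Your isolate follows the inhibitory pattern if phosphatase loss lowers output while the dead kinase raises output and overrides that defect. Make this comparison the rotation project, and save the question of individual tyrosines for afterwards.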